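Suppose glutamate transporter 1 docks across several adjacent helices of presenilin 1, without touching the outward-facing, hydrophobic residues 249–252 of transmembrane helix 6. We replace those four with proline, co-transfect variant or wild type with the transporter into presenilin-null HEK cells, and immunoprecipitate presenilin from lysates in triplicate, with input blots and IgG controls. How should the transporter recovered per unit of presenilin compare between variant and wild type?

Your final ratio depends on presenilin being inserted into the membrane, folding, meeting the transporter and holding it through lysis and washing. Leaving the contact residues intact only preserves binding if the earlier steps still work.

The main difficulty comes at insertion and folding. Proline lacks the backbone amide hydrogen needed for helical hydrogen bonding, and its ring constrains the chain. A transmembrane helix can often accommodate one as a kink, but four in succession remove about a full turn and make the segment less favourable for membrane insertion. Facing outward offers little protection, because the damage is to the backbone. Helix 6, which also carries the catalytic Asp257, will probably break or insert incorrectly, disturbing the packing of its neighbours. Your docking site could survive if its helices folded independently of that region, but for a surface spread across several helices and a change this severe, that is the less likely outcome.

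The distorted protein may then assemble poorly into gamma-secretase, remain uncleaved in the endoplasmic reticulum, or be degraded or lost in the lysate pellet. Dividing by recovered presenilin corrects for those losses, but the antibody will still capture soluble, misfolded molecules, which count in the denominator while binding little transporter. Input blots and IgG controls could both look fine. Misfolded membrane proteins can also stick to partners nonspecifically, which might mask some of the loss, although it would be unlikely to replace it fully.

I would expect less transporter per unit of presenilin with the variant, possibly much less, even though residues 249–252 make no contact. That drop would not map the binding site. To test those side chains, use helix-compatible substitutions such as alanine or leucine, and check presenilin endoproteolysis and rescue of nicastrin maturation in your null cells before interpreting the pull-down.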